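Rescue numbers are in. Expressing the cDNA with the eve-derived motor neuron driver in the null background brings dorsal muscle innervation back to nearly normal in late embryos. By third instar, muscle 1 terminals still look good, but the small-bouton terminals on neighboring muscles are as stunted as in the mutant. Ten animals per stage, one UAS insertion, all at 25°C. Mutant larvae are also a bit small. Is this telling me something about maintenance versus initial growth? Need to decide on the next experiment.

Probably not. My best bet is driver coverage. Eve drivers such as RN2 and RRa express in aCC and RP2, which supply the Ib terminal on muscle 1 and the dorsal Is terminals, respectively. RN2 fades after embryogenesis. One copy of RRa can cover both neurons in embryos but mainly aCC by third instar, which would fit your pattern. Two copies can add RP2, though this varies between labs, so check your stock.

1. Cross your driver to UAS-mCD8-GFP in the null background and check first and third instars with one and two driver copies, ideally staining for the rescue protein too. Use Dlg to confirm that the stunted terminals are Is, since type II terminals lie outside this driver's pattern.
2. Repeat the rescue with RRa from both parents and dosage-matched controls, or with OK371-Gal4, normalizing bouton counts to muscle area. Recovery would implicate coverage or dose.
3. If Is terminals stay stunted despite good expression, try muscle or ubiquitous rescue, given the small larvae.

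Save Gal80ts timing experiments until you can rescue these terminals.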